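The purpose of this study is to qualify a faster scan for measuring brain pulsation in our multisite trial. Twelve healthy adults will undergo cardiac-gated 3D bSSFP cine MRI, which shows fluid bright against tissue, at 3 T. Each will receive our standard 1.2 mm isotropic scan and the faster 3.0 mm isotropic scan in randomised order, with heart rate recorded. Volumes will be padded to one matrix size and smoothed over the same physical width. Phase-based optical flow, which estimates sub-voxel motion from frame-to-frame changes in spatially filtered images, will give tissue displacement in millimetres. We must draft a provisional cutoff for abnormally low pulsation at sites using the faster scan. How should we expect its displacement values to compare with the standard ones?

Brain tissue moves by roughly a tenth of a millimetre or less with each heartbeat, well below either voxel size. Would larger voxels simply average that away? Blurring a moving edge does not shorten its travel, and much of the brain moves coherently over centimetres. Small local peaks may flatten, but I see little reason for a large general drop.

Could noise or physiology separate the scans? A 3.0 mm voxel holds about sixteen times the volume, so signal should be ample despite the shorter acquisition. Randomised order and recorded heart rate cover systematic physiological drift.

What does the algorithm actually treat as movement? In effect, it divides a change in local brightness by the spatial gradient. That works if brightness changes only because structures shift. In bSSFP, however, cerebrospinal fluid is bright and its signal fluctuates with pulsatile flow. Larger voxels mix that fluid into more of the tissue beside ventricles, sulci and the brainstem, while making edges shallower. As an illustration, a fluctuation of 2% of the edge contrast mimics about 0.024 mm of movement across a 1.2 mm edge, but 0.06 mm across a 3.0 mm edge. That is comparable to the real displacement, and faster moving fluid can add further apparent motion.

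Do padding and matched smoothing remove this? Padding cannot separate signals already mixed within a voxel, and any filters defined in voxels will reach further if voxel sizes still differ. Equal smoothing may narrow the gap, but it cannot restore the lost boundary.

On balance, I expect the faster scan to read higher, especially near fluid, with closer agreement in deep tissue. I am moderately confident of the direction and much less sure of the size. Borrowing or lowering the standard cutoff would risk passing people whose pulsation is truly low. I would derive a separate provisional cutoff from the paired scans, using tissue regions well away from fluid, and treat it as rough with only twelve healthy volunteers.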